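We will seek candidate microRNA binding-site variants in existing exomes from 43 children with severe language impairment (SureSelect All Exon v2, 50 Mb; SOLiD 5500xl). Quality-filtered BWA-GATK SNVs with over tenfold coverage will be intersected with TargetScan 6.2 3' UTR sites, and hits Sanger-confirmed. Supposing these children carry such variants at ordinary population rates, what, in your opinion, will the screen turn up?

Let's start with how much of the target we can see. These baits mainly cover coding exons, so we will miss most 3' UTR sequence. However, captured fragments extend beyond the baits, giving useful depth for roughly a hundred bases past many stop codons, and some UTR sequence is targeted directly. Functional microRNA sites are also somewhat enriched near the ends of UTRs, including the end we can reach.

Would that leave us with nothing? We can take, roughly, several tens of thousands of conserved TargetScan sites at seven or eight bases each, or about 300 kb. If only 5–20% passes our depth filter, we screen 15–60 kb. Across 86 chromosomes, allowing for constraint at conserved sites, we might expect one variable position per one to two kilobases. That gives us roughly ten to sixty variants. Coverage would have to be about ten times worse than our low estimate to make an empty result likely. Including nonconserved sites would lengthen the list considerably.

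We should also expect some false SOLiD calls at the thinly covered capture edges, but Sanger confirmation will remove those without eliminating the real hits.

So we should turn up a modest, confirmable list, probably in the tens for conserved sites, concentrated near stop codons and consisting largely of known polymorphisms with some rare variants. It will represent only a minority of the children's binding-site variants. Since ordinary population rates produce such a list, linking any candidate to language impairment will require association and functional evidence.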